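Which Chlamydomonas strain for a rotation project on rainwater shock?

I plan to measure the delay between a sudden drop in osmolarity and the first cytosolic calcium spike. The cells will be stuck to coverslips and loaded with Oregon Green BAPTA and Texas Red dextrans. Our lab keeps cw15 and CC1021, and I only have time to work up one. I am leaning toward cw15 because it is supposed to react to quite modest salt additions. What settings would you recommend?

Pick CC1021, because that choice matters more than any setting. With cw15 you would have no delays to measure: it gives no detectable Ca²⁺ spikes under strong hypo-osmotic shock, and neither does wall-deficient CC3395. You are right that it responds to less NaCl than CC1021 does, but the order flips for dilution, where around half or more of walled cells fire.

Make the shock severe. Perfuse at 3 ml/min and go from buffer straight to deionized water containing 50 µM CaCl₂. A gentle step, such as taking away 50 mM sorbitol, fails even in wild type.

Collect both colors from the cell body every 200-300 ms. Smooth the green/red ratio, correct its baseline and accept rises above 3% that persist beyond a single frame. Typical spikes are only around 6%, and you need a signal-to-noise ratio of at least 10 to use that cutoff.

Measure each delay from the arrival of the water, and list silent cells separately. Grow CC1021 and plan to image about twice as many cells as you need delays.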